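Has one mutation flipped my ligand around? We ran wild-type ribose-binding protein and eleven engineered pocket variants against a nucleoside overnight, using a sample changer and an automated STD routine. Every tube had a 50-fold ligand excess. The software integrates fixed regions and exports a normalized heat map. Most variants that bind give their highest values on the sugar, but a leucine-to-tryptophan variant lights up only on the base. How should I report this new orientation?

Your heat map cannot establish a flip. The new tryptophan could strongly shift nearby sugar protons, so that exchange broadens them until their STD vanishes. The software would then scale the base to 100% with the sugar still in place.

Run the nucleoside alone at matching buffer, temperature and field. For every variant, superimpose that reference on the off-resonance spectrum and examine each assigned peak's height and width. Include unfiltered data. Peaks broad in the reference remain undetermined.

Variants free of marked selective broadening can keep their normalized (I_off − I_on)/I_off values and be compared numerically.

Remove any variant with severe, protein-induced selective broadening from the heat map. List its broadened protons as probably involved, with unmeasurable STD, beside those showing clear STD. For yours, that could mean both sugar and base participate. The sugar earns "no contact detected" only if it stays sharp without STD.

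Since exchange is only the likely cause, check that extra nucleoside narrows the affected peaks. If every line is wide, check shimming and aggregation.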